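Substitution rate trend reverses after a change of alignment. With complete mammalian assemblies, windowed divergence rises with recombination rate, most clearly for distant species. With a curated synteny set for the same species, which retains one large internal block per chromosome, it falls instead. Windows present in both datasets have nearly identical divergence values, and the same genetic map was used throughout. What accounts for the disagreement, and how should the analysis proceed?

Window selection accounts for it, since shared windows agree. Keeping one internal block discards chromosome ends, where mammalian recombination, GC content and substitution rates tend to be high. Those regions can mask a negative interior trend, possibly from recombination making purifying selection more efficient. This reversal may not hold everywhere, and misaligned repeats or paralogues could also inflate divergence at the ends, so check each chromosome.

1. Plot divergence against recombination, marking retained and excluded windows. Trim the complete chromosomes to their middle halves, varying the cutoff, and check whether covariance becomes increasingly negative with split time.
2. Filter excluded windows to well-covered, repeat-masked, one-to-one alignments. If their excess divergence disappears, suspect alignment error and favour the curated set.
3. Otherwise, use the filtered complete assemblies, modelling recombination with telomere distance, GC and exon density, and block bootstrapping the intervals. This also tests whether the negative interior slope reflects confounding.

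Report interiors and ends separately, because one slope hides their difference.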